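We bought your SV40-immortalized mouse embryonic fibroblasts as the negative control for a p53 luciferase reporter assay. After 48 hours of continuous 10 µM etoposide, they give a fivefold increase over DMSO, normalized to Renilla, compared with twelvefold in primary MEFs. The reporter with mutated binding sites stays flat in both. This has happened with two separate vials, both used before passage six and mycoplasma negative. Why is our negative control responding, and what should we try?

Your cells are most likely showing real residual p53 activity. SV40-immortalized MEFs retain the Trp53 gene, and large T binds and inhibits the protein without eliminating it. Prolonged damage, such as 48 hours of etoposide, can overcome part of that inhibition, so this line is unsuitable as a p53-null control. The flat mutant reporter argues against a normalization artifact, and two clean, early-passage vials make a bad stock unlikely.

I would try the following:

- Transfect Trp53 siRNA or control siRNA at 10 to 20 nM, 24 to 48 hours before etoposide, and confirm knockdown by western blot. Losing the response would establish that it comes from p53. If it persists despite good knockdown, consider p73, which recognizes similar sites.
- Measure Cdkn1a and Mdm2 by qPCR alongside the reporter. Total p53 is a poor activity readout because large T stabilizes it.
- Compare 6, 16 and 24 hours at 1, 3 and 10 µM etoposide. A shorter or milder treatment may separate the lines better, although the background may not disappear.

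For a true negative, use Trp53-null MEFs or a CRISPR knockout pool made from your primary cells. H1299 cells also work if a human line is acceptable. Meanwhile, your mutant reporter remains a valid control for binding site specificity.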